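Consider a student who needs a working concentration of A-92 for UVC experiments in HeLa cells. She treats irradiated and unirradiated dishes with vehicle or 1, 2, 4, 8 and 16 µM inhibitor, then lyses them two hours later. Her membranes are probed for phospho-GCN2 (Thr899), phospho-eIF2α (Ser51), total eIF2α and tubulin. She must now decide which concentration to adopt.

The deciding measurement is phospho-eIF2α divided by total eIF2α. She should adopt the lowest concentration that holds this ratio near baseline after irradiation without elevating it in unirradiated dishes. A strong Thr899 band is acceptable, because GCN2 can keep phosphorylating itself after A-92 has blocked phosphorylation of its substrate. Waiting for that band to vanish could make her abandon a working inhibitor, or use so much that it provokes eIF2α phosphorylation. Laboratories have had mixed results here, so she should verify that depleting GCN2 matches her chosen dose's effect.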